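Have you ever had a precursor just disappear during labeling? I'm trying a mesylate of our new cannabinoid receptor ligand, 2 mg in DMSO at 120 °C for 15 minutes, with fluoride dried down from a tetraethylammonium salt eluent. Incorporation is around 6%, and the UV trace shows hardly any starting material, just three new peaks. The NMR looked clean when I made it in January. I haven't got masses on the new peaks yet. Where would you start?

I'd start with less base and less heat. Mesylates commonly disappear under these conditions, and my best bet is elimination, with some hydrolysis to the alcohol. If your eluent is tetraethylammonium bicarbonate, it may well be in several-fold excess over 2 mg of precursor, and it is strongly basic in hot, dry DMSO.

The next suspect is DMSO itself, which can oxidize a mesylate to the aldehyde or ketone when heated with bicarbonate, especially at a benzylic position. A nearby amine or amide could also displace it internally. Finally, it may have degraded since January, so inject a fresh solution before using any more activity, and repurify or remake it if necessary.

Then heat two small cold samples at 120 °C for 15 minutes, one in DMSO alone and one with your dried eluent at the usual ratio. Loss only with eluent implicates the base, while loss in both means heat or solvent. Run LC-MS on these. Relative to the precursor, a loss of 96 indicates elimination or cyclization, 78 the alcohol, and 80 oxidation. Co-inject the alcohol if you have some left from the synthesis.

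For the next hot run, use 2 mg in 0.5 mL of dry acetonitrile at 85 to 90 °C in a sealed vial, sampling at 3, 5 and 10 minutes. Cut the bicarbonate to about 1 mg, roughly 5 µmol. A small QMA eluted in reverse helps recovery with so little salt. Keep drying at or below 100 °C and stop once dry, because tetraethylammonium fluoride decomposes when baked.

If elimination persists, try tert-amyl alcohol with about 10% acetonitrile at 100 °C, which is particularly useful for secondary mesylates. If the alcohol dominates, add an azeotropic drying cycle and use fresh solvent. Cyclization calls for protecting the offending NH where there is one. Should none of that work, and the label is on an N- or O-alkyl chain, attach it in two steps using the corresponding fluoroalkyl tosylate.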